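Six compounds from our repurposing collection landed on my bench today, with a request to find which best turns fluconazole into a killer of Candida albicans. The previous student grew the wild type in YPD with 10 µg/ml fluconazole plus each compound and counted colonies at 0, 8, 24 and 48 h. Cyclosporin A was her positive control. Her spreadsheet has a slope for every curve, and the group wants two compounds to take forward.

Those slopes tell me how fast cells died, but I need to know whether the survivors recover. Fluconazole plus cyclosporin A can look strong at 24 h and be growing again by 72 h, while a partner that ties it early holds counts down. I therefore need a longer run.

I'll start replicate cultures at 10⁵ CFU/ml, with untreated and single-drug controls, and add fluconazole plus brefeldin A as a reference for lasting killing. At 0, 24, 48 and 72 h, I'll plate washed cells on drug-free agar, using a wide dilution series plus 100 µl undiluted to reach 10 CFU/ml.

My ranking will use net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), with three logs counting as fungicidal. Separate columns will show 24 h killing and rebound, the log rise from the lowest count to the final one, which I'll judge against replicate scatter. Anything below detection ties for first.

The evidence for this regrowth is narrow, so my cyclosporin flasks will show whether it happens here.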